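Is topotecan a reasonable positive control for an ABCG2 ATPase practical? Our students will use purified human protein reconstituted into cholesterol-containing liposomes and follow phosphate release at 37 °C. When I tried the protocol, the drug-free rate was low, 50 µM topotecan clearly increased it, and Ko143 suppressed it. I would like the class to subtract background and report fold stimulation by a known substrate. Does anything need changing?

No, your protocol is suitable. Topotecan becomes a misleading stimulation control when ABCG2 is in nanodiscs. There the empty transporter cycles quickly, and topotecan lowers the rate, probably by slowing closure, even though the smaller estrone-3-sulfate can push it higher.

Your protein is in liposomes with low basal activity, so the topotecan-loaded cycle is the faster one and the usual interpretation holds. Have the students take slopes from the linear part of each time course, subtract the protein-free background, and divide the topotecan rate by the vehicle rate. They can report that ratio as substrate stimulation.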